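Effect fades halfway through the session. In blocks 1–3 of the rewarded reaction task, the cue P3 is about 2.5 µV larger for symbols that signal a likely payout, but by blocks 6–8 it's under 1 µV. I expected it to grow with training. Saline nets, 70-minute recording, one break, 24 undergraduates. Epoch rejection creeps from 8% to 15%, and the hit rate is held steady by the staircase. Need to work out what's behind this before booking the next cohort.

My best bet is a real change in how people use the cues. Once learned, symbols need less evaluation, and your staircase means extra effort earns nothing more. It also hides disengagement from the hit rate, so check reaction times and staircase deadlines by block, alongside each cue's P3.

1. If the cues have become routine, the speed advantage for likely payouts should persist while the P3 difference shrinks. Introduce new symbols or a reversal midway, which should restore it.
2. If people are tired or no longer value the reward, expect a shrinking speed advantage, more variable responses and rising alpha. Cut to about 45 minutes, rest after each block and make the bonuses worthwhile.
3. If the nets are drying, baseline noise and impedances should climb. Rewet about every 20 minutes. This could explain the extra rejections, but it mainly adds noise rather than shrinking a mean amplitude difference.

First confirm the cue by block interaction using mean amplitudes, since early and late estimates from 24 people are noisy. Rejection of 15% is not alarming in itself.

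The P3 difference may fade if people still know the symbols but prepare less often. This may not hold everywhere, so check within participants, early and late separately. Compare likely and unlikely payouts matched on reaction time, then fast and slow likely-payout trials. A difference that vanishes with matching but reappears with speed suggests it tracks cue use.

Before booking, pilot a handful of people with rewetting and fresh symbols at block 6, looking only for a rough rebound. If it stays ambiguous, run two shorter sessions with new symbols in each.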